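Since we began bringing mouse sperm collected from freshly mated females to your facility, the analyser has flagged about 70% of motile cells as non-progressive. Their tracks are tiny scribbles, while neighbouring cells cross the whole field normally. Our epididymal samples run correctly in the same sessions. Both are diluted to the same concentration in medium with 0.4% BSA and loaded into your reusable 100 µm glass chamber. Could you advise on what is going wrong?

Most likely those sperm are stuck to the glass by their heads. Fresh ejaculated mouse sperm adhere readily even in BSA, probably because accessory gland secretions alter their surface, whereas epididymal sperm rarely do. A tethered cell keeps beating, so the analyser sees a head wobbling on the spot and calls it motile but non-progressive. Normal neighbours and normal epididymal runs argue against a general temperature or settings fault.

The quickest check is to replay a video, then focus through a fresh loading from floor to cover:

- If the affected heads are pinned at either surface with tails beating vigorously, it is adhesion. Change the surface, since neither a BSA precoat nor waiting is dependable. Try dipping a warm, clean slide and coverslip in molten 0.5 to 1% agarose in water, then drain and dry. Assemble with 100 µm spacers, rehydrate with medium at 37°C, drain and load. If sticking persists, check for gaps in the film, then try polyHEMA or 0.1% polyvinyl alcohol in the medium.
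- If they are held in strands or clumps at various depths, they are caught in mucus or plug material. Flush the uterus gently, avoid the plug, and allow 5 to 10 minutes at 37°C for dispersal before sampling away from debris.
- If they are unattached and beating weakly, suspect ageing or cooling. Shorten the interval after mating, ideally to about an hour, and transport them at 37°C. Free cells with vigorous, asymmetric beats could be hyperactivated, although 70% would be surprising in uterine samples.

No coating is guaranteed, so for your next visit, split one fresh uterine sample between untreated and coated chambers, and record immediately and after five minutes. Aim for about 10% or fewer attached, even intermittently, with tails beating normally. Run an epididymal sample in both too, so that the comparison stays fair, although it cannot show that the coating works. Keep the interval after mating fixed, because stickiness changes with time.

Please don't report the current 70% as a swimming defect or relax the progression threshold. You can provisionally report velocities for free swimmers, with each male's tethered fraction alongside, bearing in mind that the cells that stay free may not be representative.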